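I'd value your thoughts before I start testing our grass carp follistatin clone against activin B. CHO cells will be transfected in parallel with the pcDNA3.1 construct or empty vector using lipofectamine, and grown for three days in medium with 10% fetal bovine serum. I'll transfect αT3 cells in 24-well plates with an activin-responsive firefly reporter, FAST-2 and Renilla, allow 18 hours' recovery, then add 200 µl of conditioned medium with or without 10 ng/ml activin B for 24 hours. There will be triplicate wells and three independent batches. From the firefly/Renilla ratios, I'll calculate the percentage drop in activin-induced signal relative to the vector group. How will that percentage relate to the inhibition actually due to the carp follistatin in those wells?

I picture an αT3 cell, recovered from transfection, suddenly bathed in medium that CHO cells have used for three days. It meets less glucose, more lactate, serum follistatin and hamster secretions, any of which could blunt its activin response. But its neighbour in the vector well meets essentially the same mixture. To mimic inhibition, expressing one secreted protein would have to change that mixture substantially, which I think unlikely. Over the next 24 hours both cells should remain responsive, and Renilla corrects for modest general differences.

Meanwhile, activin B meets carp follistatin and, if bound, stays sequestered, since nothing is washed away. The cell may also make some activin of its own, so follistatin could lower its basal signal. That should be small beside the response to 10 ng/ml, and the wells without added activin will reveal it.

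I therefore expect your percentage to be a fair estimate of the inhibition due to carp follistatin in those wells. Subtract each medium's no-activin ratio from its activin-treated ratio, then calculate 100 × (1 − follistatin response/vector response). The value will vary with how much follistatin each batch contains, but shared medium effects should largely cancel.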